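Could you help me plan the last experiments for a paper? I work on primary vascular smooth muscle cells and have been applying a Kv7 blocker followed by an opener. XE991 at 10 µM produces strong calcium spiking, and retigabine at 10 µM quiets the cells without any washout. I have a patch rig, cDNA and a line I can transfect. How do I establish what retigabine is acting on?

Start by finding out how much Kv7 current your blocker leaves. Treating 10 µM XE991 as a complete block would send you after other targets, yet channels containing Kv7.5 keep about half their current at that dose. Retigabine can raise this above the starting level, whereas it restores very little through Kv7.4. Even strong spiking can come from partial block.

1. Measure the KCNQ transcripts by quantitative PCR and confirm the proteins by immunostaining. Don't rank subunits by brightness, because antibodies differ. Retigabine does not activate Kv7.1, so that subunit offers no route to rescue.

2. Estimate the surviving fraction, u = 1/(1 + concentration/IC50). Use 1–5 µM for Kv7.1–7.4 and about 60 µM for Kv7.5. Substitute measured inhibition when you can, as the equation tends to overstate what remains of Kv7.5.

3. Multiply u by retigabine's fold enhancement at a voltage relevant to your cells. A product near or above one suggests that Kv7 alone can reverse the effect.

4. Give most of your effort to voltage clamp. Record in vehicle (Iv), XE991 (Ix) and XE991 plus retigabine (Ir), then calculate (Ir − Ix)/(Iv − Ix). Full recovery gives one. Run transfected Kv7.4 and Kv7.5 alongside your cells, adding Kv7.3 if Kv7.5 expresses poorly.

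5. Record membrane potential together with calcium in intact cells, and repeat with more XE991. Rescue through Kv7 should repolarize the cells as spiking ends and should fade as the block deepens. If retigabine still works once you have confirmed that almost no current remains, investigate other targets, such as calcium channels.

Results from different laboratories are mixed, so test this in your own preparation. Rescue in transfected channels at −20 mV would make the explanation plausible for native cells, but your paper should still allow for additional actions of the drug.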